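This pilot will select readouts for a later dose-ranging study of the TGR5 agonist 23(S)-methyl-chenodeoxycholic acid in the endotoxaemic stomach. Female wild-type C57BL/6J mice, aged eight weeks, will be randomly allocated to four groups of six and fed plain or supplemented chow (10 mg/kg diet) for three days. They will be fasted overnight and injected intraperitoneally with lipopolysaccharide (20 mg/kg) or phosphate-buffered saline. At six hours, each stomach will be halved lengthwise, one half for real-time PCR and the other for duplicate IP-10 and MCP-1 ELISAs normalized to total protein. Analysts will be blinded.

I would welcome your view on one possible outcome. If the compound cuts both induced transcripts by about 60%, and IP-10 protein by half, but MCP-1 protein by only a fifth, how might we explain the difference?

The important detail is that RNA and protein are sampled together at six hours. Chemokine transcripts turn over quickly and reflect recent local activity, whereas homogenate protein reflects earlier synthesis, secretion, tissue binding and trapped blood. MCP-1 rises early and circulates at high levels after this much lipopolysaccharide, so protein made earlier or elsewhere could dilute a real fall in gastric production. IP-10, partly driven by secondary interferon signalling, tends to rise later and may track its six-hour transcript more closely.

Could the compound be acting through another bile acid receptor? Wild-type mice alone cannot assign the effect to TGR5, but this pattern needs no second receptor, and a readout that responds to the compound serves for dose-ranging whichever receptor is responsible. That question does not change the pilot's decision.

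I would read the outcome as suppression of both chemokine transcripts, with MCP-1 protein following less closely, most plausibly because of timing and the circulating pool. With six mice per group, the gap between a 20% and a 50% reduction may also be partly sampling variation, so report both with confidence intervals. There is no need to invoke selective translational control.

For the dose-ranging study, carry forward both transcripts and IP-10 protein as the main readouts. Keep MCP-1 protein as secondary, since a reduction of a fifth leaves little room to distinguish doses.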